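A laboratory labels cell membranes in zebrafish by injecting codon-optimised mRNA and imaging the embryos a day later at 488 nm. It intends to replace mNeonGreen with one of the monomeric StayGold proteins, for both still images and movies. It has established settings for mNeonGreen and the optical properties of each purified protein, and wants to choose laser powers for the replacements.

**Question 1. Can the laboratory calculate power from the purified proteins, provided it allows a margin?**

This is unreliable. Signal also depends on folding, maturation and persistence in the embryo. Purified values can overpredict it roughly 1.5- to 3-fold, for reasons not yet established, so a modest margin can still leave the power twofold too low.

**Question 2. Where should it start, and what does it gain?**

It should keep the same power for mStayGold, which is about as bright as mNeonGreen, double it for StayGold-E138D, which is about half as bright, and calibrate an increase for the dimmer mBaoJin. All three bleach more slowly, so fear of fading is no reason to underexpose. mStayGold is preferable for movies.

**Question 3. How should it check these values, given that they come from one confocal system?**

It should co-inject each construct with equally tagged mScarlet3 mRNA and image about 20 embryos each at identical settings. After background subtraction, B is the candidate's mean green/red ratio divided by mNeonGreen's. Below saturation, the required power is the standard power divided by B.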